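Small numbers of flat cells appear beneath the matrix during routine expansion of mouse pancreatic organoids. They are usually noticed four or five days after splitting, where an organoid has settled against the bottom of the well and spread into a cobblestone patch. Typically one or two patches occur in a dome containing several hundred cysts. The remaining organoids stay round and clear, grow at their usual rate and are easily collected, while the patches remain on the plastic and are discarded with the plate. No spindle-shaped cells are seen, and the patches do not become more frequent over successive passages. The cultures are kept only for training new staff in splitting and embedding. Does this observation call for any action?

No action is needed. Organoids that touch the bottom of the well often attach and spread, because stiff plastic encourages epithelial cells to grow as a sheet. One or two cobblestone patches among several hundred healthy cysts is normal.

Fibroblast carryover would usually produce spindle-shaped cells, and a change in the line would be expected to show as increasing attachment or altered growth. Neither is happening here. The patches are also left behind at each split, so routine passaging can continue unchanged, without scraping them into the harvest.

They do make a useful teaching example, since their number reflects embedding technique. Trainees can keep organoids suspended by removing as much liquid as possible from the pellet, keeping the matrix at about 70% or more, and placing 25 to 50 µL domes on a prewarmed plate. Inverting the plate for 10 to 15 minutes at 37°C while the gel sets also limits settling. If someone's domes start showing widespread attachment, diluted or slowly setting matrix is the first thing to check.

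A photograph of a typical patch in the training notes will help new staff recognize it as harmless.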